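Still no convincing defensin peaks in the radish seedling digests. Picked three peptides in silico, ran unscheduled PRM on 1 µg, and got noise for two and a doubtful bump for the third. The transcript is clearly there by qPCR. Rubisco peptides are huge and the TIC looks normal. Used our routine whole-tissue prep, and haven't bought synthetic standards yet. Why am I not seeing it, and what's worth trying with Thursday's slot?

Most likely the defensin is too dilute in a digest dominated by Rubisco, so I'd spend Thursday on an enriched sample, with radish seed as a positive control. Seeds are rich in Rs-AFP1 and Rs-AFP2, whereas seedling transcript doesn't guarantee much protein.

1. To improve abundance, extract seeds and seedlings in about five volumes of 50 mM sulfuric acid, spin, neutralise, spin again and desalt on C18. Defensins stay soluble while most Rubisco drops out. Heating an aqueous extract at 80 °C for ten minutes is an alternative.

2. Digestion may be failing, because four disulfides protect the fold. Reduce in 8 M urea with 10 mM DTT for an hour at 37 °C, alkylate with 25 mM iodoacetamide, and dilute below 1 M urea before adding trypsin.

3. The targets may be wrong. Check today that they come from the mature protein and include carbamidomethyl cysteine, allowing for pyroglutamate at the N terminus. Add every plausible peptide at charges 2 and 3.

Run the old digest and both enriched preps by PRM, adding DDA on the seed. Seed signal gives you retention times and fragment ratios to judge that bump. Signal only in seed suggests low seedling abundance or a different isoform, while nothing in either implicates the prep or targets. In that case, order crude heavy peptides before booking more time.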